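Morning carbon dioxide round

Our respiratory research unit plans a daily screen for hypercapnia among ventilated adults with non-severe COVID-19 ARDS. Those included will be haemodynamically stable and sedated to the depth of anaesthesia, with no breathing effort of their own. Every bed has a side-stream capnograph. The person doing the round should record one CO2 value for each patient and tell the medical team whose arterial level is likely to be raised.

End-tidal CO2 in this group averages about 10 mm Hg below PaCO2, and a 10-second inspiratory hold followed by a 4-second expiration removes that entire average shortfall. The resulting breath reads 1–2 mm Hg above pre-hold PaCO2, with about half the scatter.

1. Check eligibility. The patient must be passive and able to tolerate apnoea. Use blood gases in severe or non-COVID ARDS, hypocapnia, haemodynamic instability, brain injury, obstructive disease or embolism, where the method isn't established.
2. Note the ventilator settings, then choose 10 breaths per minute and an inspiratory-to-expiratory ratio near 1:2. This allows 4 seconds for expiration.
3. Hold at end-inspiration for 10 seconds. Keep to that time, as another duration might not give the same agreement.
4. Read the end of the first exhalation, because later breaths drift back towards ordinary values. Restore the settings.
5. If the ventilator cannot pause, use sustained inflation at 30 cm H2O for 10 seconds, circulation permitting. This is workable but of unconfirmed accuracy, so verify that it reads 1–2 above paired gases.
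6. Never substitute an ordinary reading plus a constant. The gap grows with PaCO2 and becomes very unpredictable above 50 mm Hg, in the very patients you are looking for.
7. When introducing the screen, use clinically needed gases in several patients to compare ordinary, long-expiration-only and post-hold readings. Drop the hold if long expiration alone agrees. Keep it if only the full manoeuvre agrees, about 1–2 high with a standard deviation near 3. If neither agrees, rely on blood.
8. Record the value as estimated PaCO2. Agreement with blood is no evidence that dead space has resolved.
9. Flag readings above roughly 48 mm Hg. Expect few false alarms, but a fifth to a third of cases may be missed, and these rough figures probably flatter the screen.
10. Report flagged patients, and draw a gas from anyone, flagged or not, whose treatment would change with an 8 mm Hg error in either direction.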